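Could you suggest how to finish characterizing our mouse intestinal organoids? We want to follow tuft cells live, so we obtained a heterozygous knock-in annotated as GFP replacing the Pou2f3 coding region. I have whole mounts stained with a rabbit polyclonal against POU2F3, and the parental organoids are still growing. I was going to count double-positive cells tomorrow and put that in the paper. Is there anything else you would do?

Hold the count until you know the polyclonal cannot bind the reporter itself. Residual POU2F3 residues attached to GFP could make cells double-positive automatically.

First, stain parental organoids alongside yours. Nuclear signal there, but cytoplasmic signal matching GFP in yours, suggests trouble. Second, sequence the knock-in's upstream junction and compare any in-frame residues with the immunogen. Third, transfect any fusion into POU2F3-negative cells and stain them.

If they stain, switch to DCLK1. Compare its overlap, in both directions, with GFP in reporters and POU2F3 in matched parental cultures during differentiation. That tests agreement between populations.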